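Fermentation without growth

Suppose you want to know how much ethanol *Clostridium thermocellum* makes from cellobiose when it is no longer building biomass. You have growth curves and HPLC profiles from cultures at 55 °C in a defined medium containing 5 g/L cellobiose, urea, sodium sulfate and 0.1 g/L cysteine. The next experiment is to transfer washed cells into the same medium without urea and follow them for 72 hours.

Leave the urea in and restrict sulfur. Nitrogen starvation does halt growth, but expect fermentation to falter after about a day and leave half the sugar, so the cells appear less capable than they are. One unproven explanation is that pyruvate-forming enzymes need ammonium as an activator.

Prepare carefully deoxygenated medium without sodium sulfate and with 0.01 g/L cysteine. Replace any bulk sulfate salts with chlorides, and add no sulfide. Resuspend anaerobically washed cells at an OD600 of 0.6 to 0.7, alongside complete-medium and sugar-free controls. The sulfur-limited cells will roughly double, and the start of their plateau is time zero.

For each subsequent interval, calculate in moles:

Fermented cellobiose = cellobiose consumed − ½ × glucose released.

Divide ethanol formed by this quantity for the yield. Divide fermented cellobiose per liter by biomass concentration and elapsed time for the specific rate. Report intervals separately, since activity declines quickly at 55 °C, and measure lactate and acetate too.

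These concentrations come from a single laboratory, so verify that products still accumulate after the first day.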